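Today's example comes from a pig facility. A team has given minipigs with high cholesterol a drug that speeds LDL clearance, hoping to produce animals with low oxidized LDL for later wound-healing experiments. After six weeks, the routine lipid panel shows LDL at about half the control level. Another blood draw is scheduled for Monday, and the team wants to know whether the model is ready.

Think of oxidized LDL as the area of a rectangle. Its width is LDL concentration, and its height is oxidation per unit of LDL. The lipid panel gives you only the width. Halve that while doubling the height, and the area stays the same.

Roughly this can happen when lipoprotein secretion is briefly blocked in normal mice. The evidence is narrow and the mechanism unsettled, and faster clearance in pigs might behave quite differently. You have to find out.

So on Monday, put the blood immediately into EDTA and antioxidants. Take the same plasma volume from every pig and measure oxidized LDL and apolipoprotein B by immunoassay, with native and oxidized standards. The ratio of the two is your height. Oxidized LDL per mL is your area, and that is the number on which you decide. You can cross-check the height by measuring 8-isoprostane in isolated LDL at equal protein.

Call the model ready when the area shrinks by more than assay imprecision and control variability allow. If it does not, you may have to suppress oxidation as well.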